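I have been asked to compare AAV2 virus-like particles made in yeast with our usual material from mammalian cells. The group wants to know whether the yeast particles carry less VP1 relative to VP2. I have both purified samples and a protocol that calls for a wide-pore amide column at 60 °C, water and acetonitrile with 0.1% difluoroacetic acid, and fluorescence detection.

I will run both samples near 25 °C. This is a HILIC separation, in which heat weakens retention and crowds VP1 into VP2. At 60 °C, misassigned area can roughly halve the apparent VP1:VP2 ratio and reverse their ranking, even with three visible peaks and tight replicates. I could end up blaming the yeast for something the oven did. The evidence for this setting is narrow, so I will inject the yeast material at 25, 45 and 60 °C and confirm which temperature best resolves the pair.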